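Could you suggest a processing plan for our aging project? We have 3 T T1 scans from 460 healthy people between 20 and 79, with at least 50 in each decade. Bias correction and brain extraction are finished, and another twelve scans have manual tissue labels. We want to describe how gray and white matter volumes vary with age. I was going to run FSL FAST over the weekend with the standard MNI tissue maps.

Run your first segmentation with no priors at all, and build your own from that. MNI priors can push FAST toward too much white matter and too little gray, even when they only initialize it. Averaging such segmentations preserves part of their shared error.

1. Keep the native-space partial volume maps, and inspect them for recurring mistakes, such as lesions called gray matter.
2. Within each decade, scale the scans to a common gray matter intensity, align them rigidly to MNI, and average. Repeat nonlinear registration and averaging, coarse to fine, until the root mean square change between templates plateaus.
3. Apply the final transforms to the maps and average each tissue.
4. Register the matching priors to each person and rerun FAST with `-A`, `-a` and `-P`. That last flag keeps them working in the final classification.

On your twelve labeled scans, compare Dice overlap and signed volume errors with prior-free and MNI-seeded runs. Expect better gray matter than prior-free segmentation gives, though not necessarily better white. Evidence at your oldest ages is indirect, so check those carefully.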